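A virologist would naturally assume that an inhibitor present throughout infection does at least as much as one added midway. Yet ammonium chloride, which neutralizes acidic cell compartments, can spare final yield on the first schedule and slash it on the second. Cells possibly compensate. More generally, previous exposure can conceal sensitivity.

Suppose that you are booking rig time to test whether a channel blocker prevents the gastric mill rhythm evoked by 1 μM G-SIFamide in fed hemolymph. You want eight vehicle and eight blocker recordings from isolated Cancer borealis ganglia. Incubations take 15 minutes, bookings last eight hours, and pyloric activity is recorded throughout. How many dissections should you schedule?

Fitting two recordings into a booking would mean stimulating already exposed tissue. Like the long-treated culture, it would respond weakly, and an inert blocker tested second would look effective. Here the stimulus need not even remain present. For unknown reasons, one peptide application in hemolymph suppresses gastric mill activation through hours of washing, while leaving pyloric acceleration intact.

1. Schedule sixteen dissections, plus spares, and randomize ganglia to blocker or vehicle.
2. Apply peptide in hemolymph once per ganglion.
3. Use additional ganglia for any 10 μM benchmark in saline, which also desensitizes.
4. Score the rhythm by inferior cardiac neuron bursts of at least one second, counting each ganglion as one replicate.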